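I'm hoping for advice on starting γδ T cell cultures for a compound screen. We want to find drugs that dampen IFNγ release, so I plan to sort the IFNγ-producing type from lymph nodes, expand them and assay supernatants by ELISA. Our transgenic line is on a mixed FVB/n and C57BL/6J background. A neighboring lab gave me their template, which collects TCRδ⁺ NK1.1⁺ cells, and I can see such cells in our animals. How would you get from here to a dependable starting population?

Build the sort around CD27, and leave the NK1.1 requirement out. Your two parental strains give NK1.1 opposite meanings. It is brighter on IFNγ-leaning CD27⁺ cells in C57BL/6J, but on IL-17-leaning CD27⁻ cells in FVB/n, both in nodes and notably among lung Vγ6⁺ cells. Visible staining cannot tell you which pattern your mice have, so the template could seed your screen with the wrong subset. Even the parental evidence is sparse, and a mixed background needs its own test.

Here is the order I would work in.

1. Stain nodes from several mice separately, since littermates may differ. Plot NK1.1 versus CD27 for each, ideally beside both parental strains.
2. Use those counts to decide how many animals to pool.
3. On the sorter, select viable singlet lymphocytes positive for CD45, CD3 and TCRδ.
4. Draw the CD27 line from a fluorescence-minus-one sample. Take everything above it, and save the CD27⁻ cells as an IL-17-biased reference.
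5. Check that your product has few cells with both bright CD3 and high PD-1, a sign that Vγ6⁺ cells have slipped in.
6. Treat a little of each fraction with PMA, ionomycin and brefeldin A for three hours, and stain for IFNγ and IL-17A. Repeat this after expansion, because culture can shift the mixture.
7. If you need more enrichment, try Ly6C, as the Ly6c2-expressing portion of CD27⁺ cells is richest in Ifng and Tbx21 transcripts. Run step 6 on both sides of that gate, and keep it only if the purity is worth the smaller harvest.

Don't swap in NKG2D, which leans toward CD27⁻ cells in both parents. Nor would I stack NK1.1 on CD27 untested, because in FVB/n neither half of that split is known to secrete more IFNγ. Finally, some CD27⁻ cells express Ifng, so your reference is not a true negative control.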